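Anyone typing Listeria would assume that the PCR pattern for serotype 1/2b means 1/2b. I've been reading that some 4b and 1/2a strains give identical bands, having lost or gained marker genes while keeping their surface antigens. It takes serology or genome comparison to tell them apart.

What I take from this is that an identification key can be read perfectly and still sweep in groups that its makers never sampled.

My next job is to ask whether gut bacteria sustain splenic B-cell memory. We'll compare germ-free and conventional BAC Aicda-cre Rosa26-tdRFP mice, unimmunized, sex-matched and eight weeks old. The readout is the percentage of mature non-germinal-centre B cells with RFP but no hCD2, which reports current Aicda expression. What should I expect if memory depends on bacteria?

RFP without hCD2 is my band pattern. It faithfully records Cre activity, but Cre can also act in developing B cells, whose naive descendants are my mistyped strains. If that labelling continues without bacteria, I could see only a slight fall despite a large loss of memory, and wrongly dismiss the microbiota.

At this age development can account for most labelled mature cells, even after transitional cells are gated away. Other groups' findings conflict, so I'll measure it in both colonies, dividing each mouse's labelled transitional T2 fraction by its labelled mature fraction. A ratio near one would mean that the label barely selects memory. My main comparison will use labelled IgM⁻IgD⁻ cells with IgG or IgA, and I'll state that this misses unswitched memory.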